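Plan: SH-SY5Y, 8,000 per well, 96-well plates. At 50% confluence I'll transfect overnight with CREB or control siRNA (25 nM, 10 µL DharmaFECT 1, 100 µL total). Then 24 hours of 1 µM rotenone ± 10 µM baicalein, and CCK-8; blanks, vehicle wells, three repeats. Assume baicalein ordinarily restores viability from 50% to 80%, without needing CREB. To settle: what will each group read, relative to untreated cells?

Expected readings: as written, every transfected group will probably read close to blank, roughly 0–20% of untreated cells, whichever siRNA or drug it receives. Only untransfected wells would give the expected 100% with vehicle, 50% with rotenone and 80% with rotenone plus baicalein.

Reason: could the transfection itself kill enough cells to hide the protection? At this dose, yes. The siRNA at 25 nM is ordinary, but 10 µL of DharmaFECT 1 in 100 µL is 10% by volume. The usual range is about 0.05–0.5 µL per well, so this is at least twentyfold too much. Overnight in that much cationic lipid should destroy most of the cells before rotenone is added, and baicalein cannot rescue dead cells.

Interpretation: the missing rescue in CREB siRNA wells could look like CREB dependence, but control siRNA wells will collapse too. Normalising to transfected vehicle wells would only divide one near-blank signal by another.

Fix: check whether 10 µL was meant to be the diluted reagent. Otherwise, titrate about 0.1–0.4 µL per well against untransfected and lipid-only wells, and choose a dose that keeps viability above roughly 80–90% with good CREB knockdown.

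After correction: both siRNA groups should read about 100%, 50% and 80% of their own vehicle controls, or slightly lower against untreated cells, since the protection does not need CREB.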